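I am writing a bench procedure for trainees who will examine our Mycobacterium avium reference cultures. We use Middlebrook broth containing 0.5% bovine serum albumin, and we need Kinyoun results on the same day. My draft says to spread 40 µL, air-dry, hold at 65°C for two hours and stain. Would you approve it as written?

It needs one more step. After heating, have trainees place the uncovered slides, smear side up, in a UV-C crosslinker for 10 minutes at about 3.5 mW/cm². Without that instrument, they should start early and allow a minimum of 4 hours beneath the germicidal lamp in a closed biosafety cabinet.

As drafted, the procedure lets many bacilli float away during staining, even with albumin present, so trainees could call a positive culture negative. Irradiation makes the broth's own protein hold them down, with no extra adhesive. Do not assume it sterilizes the slides.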